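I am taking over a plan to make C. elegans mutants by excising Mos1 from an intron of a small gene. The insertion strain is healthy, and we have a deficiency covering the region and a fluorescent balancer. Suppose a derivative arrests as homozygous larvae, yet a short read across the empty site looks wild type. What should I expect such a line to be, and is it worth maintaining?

I cannot predict that from one short read. In Drosophila, a lethal P-element excision can look precise, remain allelic to the target, and carry a tiny indel 1–2 kb away. That evidence involves a single insertion, and the origin of the indels is uncertain. For Mos1 in worms it gives me a risk to check, with no expected rate or distance.

The cross comes first. I will put both the excision and parental chromosomes over the deficiency. If both complement, I will outcross and look elsewhere.

If only the excision fails, I will test independent alleles and neighboring mutations, then pick nonfluorescent homozygotes for DNA. I will sequence the whole gene and flanks, including normal-sized products, against the parent, background strain, reference and other alleles. Any unique change needs a second PCR and remains a candidate. If I find none, I will try reading farther out. Transgenic rescue would tie the arrest to the construct's region without proving which bases cause it.

I will maintain the line at least until the cross is scored.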